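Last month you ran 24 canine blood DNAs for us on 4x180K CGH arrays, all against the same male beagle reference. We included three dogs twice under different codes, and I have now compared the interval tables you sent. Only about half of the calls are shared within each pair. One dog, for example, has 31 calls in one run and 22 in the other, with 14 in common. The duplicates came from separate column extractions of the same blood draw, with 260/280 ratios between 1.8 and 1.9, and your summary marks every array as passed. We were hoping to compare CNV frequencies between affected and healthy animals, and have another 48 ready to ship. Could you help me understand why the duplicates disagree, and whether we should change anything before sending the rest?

The likeliest explanation is that many calls lie near the detection threshold, so real CNVs are missed in one run and some noise is called in the other. This is common with small calls, and passing array QC doesn't guarantee that each call is reproducible. Please hold the other 48 for now, because 14 shared out of 39 distinct calls is too few for a dependable frequency comparison.

The quickest test is for us to examine each unshared interval in the partner array's probe data. A similar shift that just misses the cutoff indicates a threshold effect, while a flat profile suggests a false call. We should also check whether one CNV has been split into several. Could you send the duplicate codes and your matching rule? Requiring identical boundaries understates agreement, and 50% reciprocal overlap is more usual.

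Next, we should compare noise (ideally a derivative log ratio spread of 0.2 or less), GC-related waves and processing dates within pairs. Long, shallow calls concentrated in one run would suggest a DNA or labelling effect. Your 260/280 ratios are fine, but they don't reveal salt carryover or degradation. If one extract looks suspect, rerunning both together would separate extraction from array processing.

I would then reanalyse all 24 with GC correction, starting at ADM-2 threshold 6, two probes and an absolute mean log2 ratio above 0.3. The score rewards length, so a higher threshold loses real small CNVs while keeping many long artefacts. Instead, we would require a third of each call's probes (two in a three-probe call) to reach +0.5 or -0.8, and inspect the profiles. These cutoffs may need relaxing for this canine design, so we should check them against your duplicates and a few qPCR results. If agreement stays well below 80 to 90%, we could fall back to five probes, sacrificing small CNVs.

For your comparison, it is best to define CNV regions across the cohort and score every dog from its ratios there, since no call doesn't necessarily mean normal. Calls shared by nearly all dogs may reflect the reference beagle, and key findings will need ddPCR or qPCR.

Before shipping, check for 260/230 around 1.8 or higher, intact DNA on a gel and ideally at least 1 µg by fluorometry. Keep one extraction method, match groups by breed, and include blind duplicates again. We should also balance affected and healthy dogs across slides and batches.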